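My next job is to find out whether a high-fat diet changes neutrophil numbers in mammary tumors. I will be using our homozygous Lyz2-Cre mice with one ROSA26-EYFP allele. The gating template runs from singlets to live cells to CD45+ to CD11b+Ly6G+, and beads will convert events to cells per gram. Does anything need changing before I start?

I would worry if YFP decided which cells counted. In one mammary model with stabilized β-catenin, this reporter catches only about a fifth of tumor neutrophils, fewer than in lung. It catches around half of tumor monocytes and macrophages, against nearly all alveolar macrophages. Labs see different things, so I would test it in our tumors before depending on it.

But my template never uses YFP. Labeled and unlabeled neutrophils land in the same antibody gate and count equally. I will run both diet groups with the template unchanged.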